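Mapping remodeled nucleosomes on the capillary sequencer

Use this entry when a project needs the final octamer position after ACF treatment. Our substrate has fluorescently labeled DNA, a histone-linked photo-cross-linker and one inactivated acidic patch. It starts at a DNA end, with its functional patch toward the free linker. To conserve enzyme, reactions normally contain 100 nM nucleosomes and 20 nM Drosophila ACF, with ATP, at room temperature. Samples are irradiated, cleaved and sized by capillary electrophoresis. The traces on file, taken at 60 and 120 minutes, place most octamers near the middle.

1. **Book four days for the reaction.** Stop and cross-link aliquots at 0, 1, 4, 16 and 60 minutes and at 4, 17, 48 and 90 hours. ACF moves this substrate toward its functional patch, so the middle is a stop along the route. Leaving it can take overnight to days, and even a sharp two-hour peak cannot establish the destination.

2. **Start an excess-enzyme reaction at the same time.** Use about 250 nM ACF, with extra samples at 15 and 30 seconds. ACF binds as a dimer, and dimer occupancy cannot exceed enzyme/(2 × nucleosomes), which is 10% in the economical mix. Movement should slow further as the linker runs out. Excess enzyme previews the likely outcome, and a mismatch usually suggests that the slower reaction is incomplete.

3. **Carry two controls to the last day.** Symmetric wild-type nucleosomes provide the pattern for true centering. A sample lacking ATP exposes sliding or breakdown caused by the long incubation itself.

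4. **Assign peaks across the whole fragment.** Cross-linking distinguishes the starting end from the far end. Allow for octamers overhanging the far end by up to roughly 50 base pairs, or their peaks may be discarded.

5. **Run part of every aliquot on a native gel.** Record centered, end-positioned and free DNA as lane fractions, because released DNA gives no histone cross-link. ATP-dependent free DNA or hexasomes can be genuine products.

6. **Challenge any stall.** Supplement separate portions with new ATP or new enzyme. Renewed movement suggests that supplies were limiting.

7. **Assign a final position only after convergence.** Late traces several-fold apart in time must match one another and the excess-enzyme traces. If peaks are still shifting at 90 hours, state only which way they are moving.

This schedule rests on qualitative evidence for the Drosophila enzyme. Human ACF, livelier preparations or warmer incubations may be quicker, so shorten it if a pilot shows earlier convergence.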